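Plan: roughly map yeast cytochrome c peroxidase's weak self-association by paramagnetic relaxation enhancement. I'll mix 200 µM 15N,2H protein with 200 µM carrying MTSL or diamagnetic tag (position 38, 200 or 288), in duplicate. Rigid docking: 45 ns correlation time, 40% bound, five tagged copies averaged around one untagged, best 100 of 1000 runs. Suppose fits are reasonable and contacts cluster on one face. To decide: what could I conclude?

The isotopes and spin labels are on different molecules, so enhancements over the diamagnetic control report intermolecular approaches. Their inverse sixth-power distance dependence makes even brief close contacts visible, which is why an ensemble is fitted.

Five copies could seem too few for a complex that samples many orientations. However, they only need to reproduce the averaged enhancements. Too small an ensemble would leave groups of strongly affected residues unexplained, whereas these fits are reasonable. More copies might improve the fit by adding parameters, but are unlikely to move a patch anchored by which amides are affected. Likewise, a twofold error in the assumed bound fraction or correlation time changes distances by only about 12%, which a rough map tolerates.

I could conclude that the protein self-associates transiently under these conditions, and that the contacts seen by the three labels favour that face. I would show it as an approximate contact surface across the best 100 runs, with individual poses treated as illustrative and 40% bound listed as a model input.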